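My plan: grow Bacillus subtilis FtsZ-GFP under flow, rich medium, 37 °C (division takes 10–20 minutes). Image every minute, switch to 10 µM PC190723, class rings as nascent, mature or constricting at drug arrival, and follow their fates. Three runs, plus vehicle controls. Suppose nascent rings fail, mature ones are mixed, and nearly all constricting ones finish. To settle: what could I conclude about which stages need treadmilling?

Your interpretation depends on treadmilling stopping well before a ring would have finished anyway. If PC190723 acted slowly or incompletely, constricting rings could simply outrun it. To explain nearly all of them finishing, though, including those that had just begun, useful treadmilling would have to persist for much of your 10–20 minute division time. The drug binds FtsZ directly, 10 µM is several times its growth-inhibitory concentration, and flow keeps replenishing it, so a delay that long is unlikely. Prompt failure of nascent rings in the same field would confirm delivery, and there is little reason to expect the same filaments to escape inhibition in older rings. A short burst of imaging at one-second intervals would document arrest, which your one-minute frames cannot.

I would also be careful with the mixed mature class. Early constriction is hard to resolve, so some apparently mature rings may already have begun building a septum. That blurs the exact transition, but it cannot account for the contrast between nascent and clearly constricting rings.

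Provided rings progress normally in vehicle, you could reasonably conclude that treadmilling is needed for nascent rings to mature and reach constriction, and becomes dispensable for completion at around the time constriction starts. The mature rings probably straddle that transition. Finishing does not mean being unaffected, however, so compare their constriction rates after drug arrival with the vehicle controls to see whether treadmilling still contributes to speed.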